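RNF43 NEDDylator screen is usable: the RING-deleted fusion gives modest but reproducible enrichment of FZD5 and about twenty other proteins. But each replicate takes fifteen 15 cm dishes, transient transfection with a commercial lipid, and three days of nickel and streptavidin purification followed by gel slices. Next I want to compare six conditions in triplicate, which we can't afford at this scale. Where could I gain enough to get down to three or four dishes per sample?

I'd look first at the purification and mass spectrometry. Two affinity steps followed by gel extraction lose a lot of material, so a four- to fivefold gain is plausible. I would make these changes, in order:

- Use one streptavidin step. Lyse in 1% SDS with 20 mM NEM, sonicate, and avoid boiling, which aggregates Frizzleds. Dilute to 0.2% SDS and bind for two hours or overnight, starting with about 50 µL of magnetic slurry and checking the flow-through. Wash with 2% SDS, 1 M salt and 8 M urea, then detergent-free buffer.
- Replace gel slices with on-bead digestion, using about 0.5 µg trypsin in low-bind tubes. Protease-resistant streptavidin beads help keep the background down.
- Ask for single-shot DIA. It usually leaves fewer missing values than DDA and needs only eighteen runs. If you only care about the existing hits, targeted PRM is better for sensitivity. TMTpro 18-plex also fits, but adds reagent cost and can compress your modest ratios.
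- Swap the lipid for PEI if these are 293 cells, starting at 20 µg DNA and 60 µg PEI per dish. This may be your biggest cash saving. If fewer than about half the cells transfect, an inducible stable pool is worth the few weeks it takes.

The main risk of dropping nickel is more background from endogenous biotinylated carboxylases. If they swamp the signal, restore a quick batch nickel step and keep the on-bead digest. If you supplement with biotin, rinse the cells well so that it doesn't occupy the beads.

Before committing, run four dishes each of fusion and control in duplicate through the new workflow. Proceed if FZD5 and most of your twenty hits remain enriched, and save input, flow-through and bead aliquots to locate any losses. If it falls short, use PRM on the shortlist before adding dishes. For the full comparison, process one replicate of all six conditions together, with a negative control in each batch.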